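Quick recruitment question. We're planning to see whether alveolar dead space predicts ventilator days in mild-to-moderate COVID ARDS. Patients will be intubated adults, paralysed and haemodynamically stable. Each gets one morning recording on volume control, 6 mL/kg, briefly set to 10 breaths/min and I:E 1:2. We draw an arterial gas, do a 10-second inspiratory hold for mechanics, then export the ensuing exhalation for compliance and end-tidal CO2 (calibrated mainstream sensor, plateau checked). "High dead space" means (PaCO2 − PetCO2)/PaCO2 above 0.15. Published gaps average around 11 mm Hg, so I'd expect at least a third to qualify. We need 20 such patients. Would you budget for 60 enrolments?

The published gap of 11 mm Hg would give a fraction of about 0.24 at a PaCO2 of 45, where your threshold corresponds to roughly 7 mm Hg. That makes a third look conservative, provided your exhalation resembles an ordinary one. Paralysis rules out patient effort distorting the trace, stable haemodynamics make a sudden perfusion change unlikely, and the calibrated mainstream sensor takes care of sampling error.

However, the gas you export will have sat in the lungs for ten extra seconds. Throughout that hold, venous blood keeps delivering CO2, pushing perfused alveoli towards the mixed venous value, typically about 6 mm Hg above arterial. Meanwhile, diffusion and the stirring of the heartbeat carry CO2 into the airways and some poorly perfused regions, whose low CO2 is what creates the gap. The breath then leaves richer and more uniform, and is compared with blood drawn before any of this happened. Its plateau could look excellent while the gap shrinks towards zero or even reverses. A rise of 5 mm Hg would turn your typical 0.24 into 0.13. The shift will vary among patients, so neither a lower cutoff nor extra enrolment would reliably repair it.

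The slow rate adds a smaller risk in the same direction. Four seconds of expiration lets late, CO2-rich gas reach the sensor, and a brief drop to 10 breaths/min leaves CO2 still climbing when you sample. Gaps measured at usual ARDS rates may therefore overstate your yield even without the hold.

I would not budget for 60 on this protocol. Take PetCO2 from several uninterrupted breaths at the patient's steady clinical settings, simultaneously with the arterial draw, and only then slow the rate and perform the hold for mechanics. Since 60 enrolments at a true prevalence of one third would reach 20 only slightly more than half the time, budget for about 75 with the corrected sequence, and stop once you have the patients you need.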